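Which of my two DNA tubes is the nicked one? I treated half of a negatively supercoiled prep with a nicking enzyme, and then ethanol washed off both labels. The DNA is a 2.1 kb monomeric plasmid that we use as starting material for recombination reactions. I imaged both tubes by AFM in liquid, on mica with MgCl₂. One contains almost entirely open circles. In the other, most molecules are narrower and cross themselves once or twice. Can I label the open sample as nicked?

**Best answer:** Yes. Openness can mislead when small rings are interlinked in a right-handed catenane on Mg²⁺-treated mica. There, linking induces a positive loop that bunches up nicked molecules, while negative supercoiling opposes the loop.

Your plasmid is a single ring, so it has no partner to induce that fold. Adsorption removes most of its supercoil crossings, which explains why you see only one or two, but the nicked form should still be the more open. Label the open circles as nicked and the narrower molecules as supercoiled.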